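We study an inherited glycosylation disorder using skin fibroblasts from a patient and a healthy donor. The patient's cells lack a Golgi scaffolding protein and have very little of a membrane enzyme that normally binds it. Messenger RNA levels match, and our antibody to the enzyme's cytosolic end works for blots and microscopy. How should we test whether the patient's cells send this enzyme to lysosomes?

Most people would reach for bafilomycin A1 and look for overlap with LAMP1. However, the pump it inhibits also acidifies the Golgi, and after a long incubation the recovered enzyme may sit there, seemingly unable to leave. You could then dismiss a real lysosomal route. The effect varies, and only imaging will show whether your fibroblasts share it.

I would base the answer on four lysosome preparations, all free of bafilomycin: patient and donor, each with and without E64d, leupeptin and pepstatin A for the last 24 hours. Use a 24-hour dextran-coated magnetite feed and a 24-hour chase, then pass detergent-free postnuclear supernatants over magnetic columns. Verify that Golgi and endoplasmic reticulum contamination is low.

Blot with your antibody, normalize to LAMP1, and search long exposures for short fragments, which staining may overlook. More enzyme plus fragments in patient lysosomes supports your idea. Finding less does not refute it, since the enzyme may be consumed on arrival, so see whether the inhibitors bring it into view. If they do not, treat the destination as undetermined.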